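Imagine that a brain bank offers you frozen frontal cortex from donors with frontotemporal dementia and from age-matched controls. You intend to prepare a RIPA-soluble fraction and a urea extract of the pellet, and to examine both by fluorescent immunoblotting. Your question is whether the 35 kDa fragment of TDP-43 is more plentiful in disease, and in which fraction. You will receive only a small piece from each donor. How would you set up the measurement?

Most of you would take a familiar antibody, see a handsome band at 43 kDa, and trust the rest of the lane. But seeing an abundant protein does not establish that you can see its scarce fragment.

In cleared RIPA lysates of SH-SY5Y cells, Proteintech 10782-2-AP and Abcam ab57105 both show full-length TDP-43. The Abcam antibody also shows a faint 35 kDa band, which the Proteintech one does not reliably detect. Nobody knows why. The evidence is modest and qualitative, and laboratories do not all get the same result. Nor is any advantage established in tissue, in insoluble material, or where the fragment is plentiful. So ab57105 is your first candidate, and you test both before spending your samples.

Load two identical sets of lanes containing control and disease extracts from each fraction. You cannot knock down a gene in autopsy tissue, so include cultured human cells with and without TDP-43 knockdown. Use a 4–12% gel and wet transfer to PVDF. Give one set ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse secondary. Give the other 10782-2-AP with its own secondary.

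Now view both overexposed. Is there a 35 kDa band that fades with knockdown in the cells, and a measurable band at that position in cortex? Remember that this supports the identification without proving it, particularly in the tissue lanes.

For numbers, return to raw data in which each band is unsaturated. Subtract the local background, and make sure the 43 kDa glow is not entering your fragment box. Express full-length protein against a loading control suited to that fraction, and the fragment against both that control and full-length protein.

Then decide separately for each fraction. When one antibody passes, use it. When both pass, either will do. When neither passes, tell your readers that the fragment went undetected, and do not tell them it was absent.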